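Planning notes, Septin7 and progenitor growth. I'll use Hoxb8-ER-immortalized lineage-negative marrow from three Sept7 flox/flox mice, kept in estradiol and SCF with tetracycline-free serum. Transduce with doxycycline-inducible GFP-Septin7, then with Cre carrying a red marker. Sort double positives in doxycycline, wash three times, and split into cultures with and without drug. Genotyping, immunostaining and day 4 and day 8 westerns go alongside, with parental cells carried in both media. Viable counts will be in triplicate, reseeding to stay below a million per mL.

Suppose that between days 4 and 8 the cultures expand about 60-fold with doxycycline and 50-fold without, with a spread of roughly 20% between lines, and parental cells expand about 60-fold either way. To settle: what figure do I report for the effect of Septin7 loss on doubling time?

Over 96 hours, 60-fold expansion gives a doubling time of about 16.3 hours and 50-fold gives 17.0 hours. Parental growth shows no doxycycline effect.

Could leaky GFP-Septin7 be sustaining the withdrawn cultures? It would have to supply useful amounts of an abundant structural protein. Tetracycline-free serum and washing minimize induction, growth dilutes existing protein, and substantial residual expression would appear on the westerns and immunostaining that I am already running. Hidden rescue is therefore unlikely.

I'll report a doubling time about 0.7 hours longer, or roughly 5%, with the three paired values. That is comparable to the spread between lines, so Septin7 loss has no clear effect on doubling time here.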